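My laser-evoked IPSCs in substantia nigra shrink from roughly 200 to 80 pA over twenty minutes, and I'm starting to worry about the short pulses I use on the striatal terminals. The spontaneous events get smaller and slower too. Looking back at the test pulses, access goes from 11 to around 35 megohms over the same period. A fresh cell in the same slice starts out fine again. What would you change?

I'd work on access and leave the laser pulses alone. Tripling series resistance shrinks and slows both evoked and spontaneous currents, and a fresh cell responding normally argues against damaged terminals.

The membrane is probably resealing. Use larger pipettes, around 2 to 3 megohms, break in fully, and apply gentle suction as soon as access creeps up. Filter the internal and keep it about 10 to 20 mOsm below your ACSF. If the tip is visibly moving off the cell, secure the holder, tubing and slice anchor instead.

Monitor access every sweep, and exclude recordings that exceed about 20 to 25 megohms or change by more than 20%, including these ones. Compensation won't rescue that much drift. If IPSCs still fade with stable access, space trials 20 to 30 seconds apart.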